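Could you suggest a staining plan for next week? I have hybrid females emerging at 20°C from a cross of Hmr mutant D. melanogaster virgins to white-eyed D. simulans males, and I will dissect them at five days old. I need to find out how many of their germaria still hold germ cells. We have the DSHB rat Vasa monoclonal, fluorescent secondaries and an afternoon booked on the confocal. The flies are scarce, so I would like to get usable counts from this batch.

Before using any hybrids, obtain a rabbit polyclonal anti-Vasa and confirm that it lights up both melanogaster and simulans germaria. Base your counts on that reagent. Your monoclonal recognizes only the melanogaster protein, whereas hybrid germaria and stage 2–3 chambers appear to contain only simulans Vasa. Used alone, it could make surviving germ cells invisible, even beside brightly stained older chambers.

That pattern has not been tested widely, so include the rat antibody in another color. Any germarium showing only rabbit signal is one you would have wrongly called empty.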